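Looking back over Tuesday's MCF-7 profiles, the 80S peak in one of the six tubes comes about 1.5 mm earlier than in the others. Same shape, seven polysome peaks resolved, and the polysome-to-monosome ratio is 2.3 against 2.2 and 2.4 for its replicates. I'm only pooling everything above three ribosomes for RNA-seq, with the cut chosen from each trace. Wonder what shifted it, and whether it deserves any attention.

Most likely that gradient was just poured or loaded slightly differently, and it doesn't need any attention. Seven resolved peaks, an unchanged shape and a ratio of 2.3 between replicates at 2.2 and 2.4 all say the sample is fine. Degradation or runoff would have cost me heavy polysomes and raised the 80S.

A small difference in fill height or load volume would be enough, since 1.5 mm is only about 0.2 ml in an SW41 tube. A slightly different starting point on the fractionator would look much the same. If I'm curious, I can overlay the traces aligned on the 80S. A constant offset points to volume or the start of collection, while changed peak spacing points to the gradient itself.

Neither affects the pool, because I choose the cut from each trace and so it moves with the peaks. I'll keep all six samples, cut at the trough between the three- and four-ribosome peaks, and go ahead with the RNA extraction.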